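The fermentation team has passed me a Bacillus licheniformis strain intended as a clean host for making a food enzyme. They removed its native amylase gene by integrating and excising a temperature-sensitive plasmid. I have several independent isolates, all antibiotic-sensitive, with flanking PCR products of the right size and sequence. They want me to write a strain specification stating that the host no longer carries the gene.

First I must try to amplify a piece of the deleted sequence itself from each purified isolate. The specification makes a claim about the entire genome, while the team has examined one site and a resistance marker. In B. subtilis, this style of construction can leave a copy of a single-copy target somewhere else. That evidence is slight and does not show that B. licheniformis does the same, but I can check directly at little cost.

Both primers must sit within the removed stretch, away from the arms, leftover coding ends and sequence shared with related genes. The parent should amplify and the no-template tube should stay blank. Each isolate's DNA must also yield a product from an unrelated locus, or its empty lane means nothing. I will run a backbone PCR alongside to confirm plasmid loss.

Any isolate with an internal product gets restreaked and extracted again, then rejected if the band remains. For those that pass, I will record exactly which segment I tested, since that is all this PCR excludes.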